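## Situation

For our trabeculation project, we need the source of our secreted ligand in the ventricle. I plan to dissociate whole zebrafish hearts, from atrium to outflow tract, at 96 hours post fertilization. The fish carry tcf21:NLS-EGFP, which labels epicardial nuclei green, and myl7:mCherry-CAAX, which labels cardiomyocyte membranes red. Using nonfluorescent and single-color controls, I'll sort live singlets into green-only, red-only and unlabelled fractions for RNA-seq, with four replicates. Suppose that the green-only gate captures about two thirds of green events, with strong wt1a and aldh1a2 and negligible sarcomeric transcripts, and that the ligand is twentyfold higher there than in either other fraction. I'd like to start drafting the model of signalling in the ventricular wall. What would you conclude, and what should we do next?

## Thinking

Your result would point towards epicardium, so the question is how far that takes you. Cardiomyocyte contamination can't readily explain it, given negligible sarcomeric transcripts and little ligand in the red fraction. Dissociation can induce genes, but a twentyfold difference confined to one fraction gives no particular reason to suspect that. Strong wt1a and aldh1a2 support the cells' identity.

The model, though, needs those green-only cells to represent the ventricle, and their position was never measured. You started with whole hearts. From what is known of zebrafish anatomy, tcf21-positive cells also cover the outflow tract, whose bulbus has smooth muscle instead of myocardium. Neither marker tells you which region a cell came from.

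Could the sort actually favour the wrong region? A third of your green events fall outside the gate, presumably because they are also red. Ventricular epicardium lies tightly against cardiomyocytes, and your red label is on their membranes. Epicardial cells could tear away with red fragments attached, pass as singlets and be excluded, while cells from the bulbus come away clean. Single-colour controls would not reveal this, because those hearts never contain both labels. The missing third could therefore hold much of the ventricular epicardium, and the clean transcript profile would look exactly as you describe.

Alternatively, the excluded events may be random aggregates, leaving plenty of ventricular cells in your gate. I can't distinguish these accounts from the counts, but selective loss is physically plausible enough to be a substantial risk. Even an unbiased sort would leave the outflow tract as a possible source.

I would conclude with reasonable confidence that the ligand is enriched in tcf21-positive cells somewhere in the heart, and hold off on the ventricular model. Next, do whole-mount fluorescent in situ hybridization for the ligand at 96 hours in your reporter fish, imaging the ventricle and outflow tract together. Signal around green nuclei on the ventricular surface would justify drafting the model, whereas signal confined to the bulbus would mean you have not found a ventricular source.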